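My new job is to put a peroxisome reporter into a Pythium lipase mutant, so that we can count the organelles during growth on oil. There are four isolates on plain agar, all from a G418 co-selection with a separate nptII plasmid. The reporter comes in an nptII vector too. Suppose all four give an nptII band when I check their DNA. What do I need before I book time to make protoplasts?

Ordinarily I'd see the band and swap markers, but a band doesn't demonstrate resistance. In Phytophthora sojae P7063, a knock-out that keeps the band yet lacks both resistance and detectable transcript can be selected again with fresh nptII. Weak growers throw up false positives in quantity.

For Pythium this is only something to try. I'll look for an isolate that is completely G418-sensitive and negative for nptII by RT-PCR, then put its protoplasts on G418 with and without plasmid. If no isolate gives an empty no-plasmid plate, I'll use another marker. If only plasmid brings colonies, I'll keep this vector and genotype them.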